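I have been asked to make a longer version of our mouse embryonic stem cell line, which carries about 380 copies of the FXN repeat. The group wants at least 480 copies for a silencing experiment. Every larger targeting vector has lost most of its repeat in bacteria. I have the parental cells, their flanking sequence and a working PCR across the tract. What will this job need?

I need one adjacent double-strand break from wild-type Cas9 ribonucleoprotein. A nickase seems gentler, but may give no expansions here, despite working at C9orf72. I will electroporate Cas9 with one guide cutting about 15 bp outside the tract, without a donor. Most clones should keep their length, and roughly 3% should gain one or two hundred copies. I will therefore screen 200–300 colonies by PCR, then confirm candidates and their flanks by long-read sequencing. The evidence is thin and labs' results are mixed, so I will check the rate on my first plate.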